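Dear Tomas,

A plant biochemist would assume that one buffer gives wall-degrading enzymes an equal chance to soften a leaf. But these pectate lyases prefer very different acidities, and a capable one can seem idle at its neighbour's favourite pH.

Comparisons of recorded and simulated navigation neurons have a related weakness. Their doughnut-shaped activity pattern looks clearer in recordings if you select highly active moments, and in non-oscillating simulations if you select randomly, probably because high activity is noise in the latter. Either way, uniform treatment hides a preference.

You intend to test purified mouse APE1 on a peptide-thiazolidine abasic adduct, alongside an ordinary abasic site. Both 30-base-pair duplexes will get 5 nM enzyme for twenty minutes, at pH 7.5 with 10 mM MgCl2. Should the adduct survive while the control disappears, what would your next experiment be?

Your substrates, like those enzymes and datasets, may peak under different conditions while receiving only one. The buffer could thus make a cleavable lesion appear resistant. For mouse APE1 this is a suspicion, but human APE1 barely cuts the adduct in that buffer even at micromolar levels. For unknown reasons, about 20 nM suffices at pH 6.8 with 0.1 mM MgCl2, although cutting is slow.

Run both buffers, titrating from 0.1 to 600 nM and sampling over 40 minutes, with enzyme-free controls. A 3′ label should reveal a peptide-bearing fragment if incision is real. Call it resistant only if both buffers fail after longer incubation while the control is cut.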